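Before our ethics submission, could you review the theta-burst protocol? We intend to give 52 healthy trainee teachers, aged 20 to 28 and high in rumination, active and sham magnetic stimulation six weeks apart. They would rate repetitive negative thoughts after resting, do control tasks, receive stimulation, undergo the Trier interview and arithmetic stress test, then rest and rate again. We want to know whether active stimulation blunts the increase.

Rumination scores behave differently the second time healthy young high ruminators go through this sequence. Roughly two in five reliably exceed their initial resting score at visit one, but you should plan for just 2–5% at visit two, even though heart rate still responds. Pooling visits would blur that difference.

Here is my plan.

1. Make both rests seven minutes long, and insert a rating between stimulation and interview. An earlier decline could conceal a real rise or pass for relief.
2. Score change from both baselines as (post − pre) / (SD × √(2 × (1 − r))), where SD is baseline standard deviation and r is scale reliability. Count results above 1.96, below −1.96 and between them separately.
3. If you must retain two visits, hold that denominator fixed, inspect each visit, and preregister a first-visit treatment comparison. Where only the added baseline shows a rise, report both results without declaring failure.

For the submission, I would switch to separate active and sham arms with one interview each, and recalculate whether 52 is enough.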